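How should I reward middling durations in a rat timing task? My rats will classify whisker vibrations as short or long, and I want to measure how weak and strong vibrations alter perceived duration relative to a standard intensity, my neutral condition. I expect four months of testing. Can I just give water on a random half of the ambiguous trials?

You can start there, but plot each intensity's bias against interleaved standard trials from the first day, adjusting for stimulus settings. Random rewards make simulated learners with separate criteria shift them, shrinking the measured illusion. Monkeys' illusions can fade too, and my money is on criteria there, though I'd want an independent perceptual measure before ruling out altered perception. Your rats may hold steady.

If they don't, my first try would be a moving reward boundary, which preserves constant biases in simulation. Jointly fit

Pr(long) = λ1 + (1 − λ1 − λ2)Φ((x − P − D)/S).

Here x is duration relative to the category boundary, Φ is the cumulative normal and D is shared decision bias. Each intensity gets lapse rates λ1 and λ2, noise S and perceptual bias P, zero for the standard. Begin at the means of moderately wide, informative priors, updating every trial once all combinations have appeared. Reward "long" above P's posterior mean and "short" below, without adding D.

Give both schedules about 30 sessions on fresh, matched, counterbalanced contexts, and switch if only the moving boundary holds the bias.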